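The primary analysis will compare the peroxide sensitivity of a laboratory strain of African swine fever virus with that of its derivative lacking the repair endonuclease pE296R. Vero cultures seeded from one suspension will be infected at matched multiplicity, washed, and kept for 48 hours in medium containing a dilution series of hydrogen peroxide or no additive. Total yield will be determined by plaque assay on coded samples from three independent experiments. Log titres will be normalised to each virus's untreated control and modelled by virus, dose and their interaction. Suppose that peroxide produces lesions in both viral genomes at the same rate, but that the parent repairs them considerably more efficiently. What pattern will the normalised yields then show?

Normalisation sets each virus to zero on the log scale in the absence of peroxide, so any baseline growth defect of the deletion mutant drops out. What remains is the additional loss of yield caused by treatment. With lesions arising at the same rate, the virus that repairs them more slowly will carry more unresolved abasic sites and strand breaks at a given dose. These obstruct genome replication and reduce the number of infectious progeny.

Peroxide also injures the Vero cells, which will lower yield independently of viral repair. This could hide the difference if host damage were the limiting factor across the whole series. However, both viruses grow in cells from one suspension, at matched multiplicity and under the same doses, so host injury should depress both curves similarly and be absorbed mainly by the dose term. It is likely to dominate only at the top of the series, where monolayers are destroyed and titres approach the detection limit. Convergence there will not be read as equal sensitivity, and the intermediate doses will carry the comparison.

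The relevant statistic is therefore the virus-by-dose interaction, with the three independent experiments as the units of replication. It will be reported with its confidence interval, together with the difference in log reduction between the viruses at each dose. The size of that difference cannot be predicted from repair efficiency alone, but its direction can.

Both curves will begin at the same normalised value and may stay close at the lowest doses. As peroxide increases, the yield of the virus lacking pE296R will fall more steeply, reaching a given reduction at a lower concentration. The parent will retain a larger fraction of its untreated yield, and the interaction will show a more negative dose response for the mutant.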